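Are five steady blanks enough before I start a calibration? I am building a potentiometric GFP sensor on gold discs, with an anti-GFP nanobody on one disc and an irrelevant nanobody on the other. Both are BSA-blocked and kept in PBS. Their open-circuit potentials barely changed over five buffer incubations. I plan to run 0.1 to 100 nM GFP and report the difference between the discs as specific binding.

No number of buffer blanks will tell you how the control reacts to protein. Even with BSA on it, its potential can climb after contact with a protein that leaves no measurable mass behind. If GFP binding drives your sensor down, subtracting that climb overstates binding. If it drives the sensor up, you lose signal. A few millivolts is a lot when the true response may be around ten.

Put both discs in 10 nM lysozyme in 1× PBS overnight at 4 °C. The next day, rinse in 1× PBS, give them 15 minutes in blank sample buffer at room temperature, then rinse and record a baseline in 0.001× PBS. Incubate each standard for 15 minutes at physiological ionic strength, and repeat that rinse and reading.

This has not been established across surface chemistries, so try your whole GFP range and GFP-free matrix on spare soaked and unsoaked controls. Look at each disc separately. You can subtract once the control stays within blank noise and the sensor responds to GFP but ignores unrelated proteins.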